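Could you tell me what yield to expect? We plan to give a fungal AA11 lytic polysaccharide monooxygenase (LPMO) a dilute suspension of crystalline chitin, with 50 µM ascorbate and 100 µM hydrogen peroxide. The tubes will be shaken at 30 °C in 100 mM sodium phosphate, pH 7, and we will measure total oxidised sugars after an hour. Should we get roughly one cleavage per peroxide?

Treat that as a ceiling. One of your supporting ingredients is a thousand times more concentrated than either the reductant or the oxidant, and at such an excess even weak binding can change a reaction. Photochemists meet this with a dye that must clump together to make hydrogen. The concentrated electron donor meant to feed it can dissolve the clumps, probably by displacing the ions that hold them together.

Your counterpart is phosphate. I suspect a low yield, which you might blame on the enzyme, but sensitivity varies among LPMOs and I can't predict yours.

In susceptible ones, phosphate slows copper reduction about tenfold and brings on early inactivation with peroxide. Each reduction supports around twenty cleavages, so the slowing lowers output only when re-reduction becomes limiting. Your sparse, insoluble substrate and modest ascorbate make that plausible.

Run full progress curves in phosphate and in MOPS at the same pH and temperature, and report initial rate and total turnover separately. Vary ascorbate from 25 to 800 µM, since a gap that grows at the low end points to reduction. If a curve stalls with peroxide left, add fresh enzyme, and read renewed consumption as inactivation.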